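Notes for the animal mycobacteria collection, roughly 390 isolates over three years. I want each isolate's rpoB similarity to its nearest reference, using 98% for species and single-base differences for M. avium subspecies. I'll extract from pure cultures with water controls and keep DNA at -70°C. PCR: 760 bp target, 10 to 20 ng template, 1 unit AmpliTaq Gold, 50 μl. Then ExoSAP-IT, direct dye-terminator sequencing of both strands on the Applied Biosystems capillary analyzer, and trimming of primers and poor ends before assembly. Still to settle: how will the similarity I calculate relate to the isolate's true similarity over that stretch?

The calculated similarity should equal the true similarity over the trimmed stretch. A pure culture supplies one version of this single-copy gene, and a 760 bp product is short enough for good capillary reads to cover most of it in both directions. With roughly 700 bases retained, each difference is worth about 0.14 percentage points, and the 98% threshold corresponds to about 14 differences.

Over three years, could changes in the instrument, reagent lot or DNA aliquot introduce false differences? To alter a clear species assignment, they would have to produce several confident wrong calls. One error could matter for an M. avium subspecies call or an isolate right at the threshold, but it would have to appear as the same wrong base on both strands and, for subspecies, fall at a diagnostic position.

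That is not how such variation usually behaves. Ageing capillaries or weak reagents reduce signal and resolution, giving short, noisy or failed reads that get trimmed or repeated. The two strands present each position in a different sequence context, so a local artefact shows up as a disagreement at assembly. Aliquots from one culture contain the same sequence, and DNA is stable at -70°C for far longer than this project. Also, 10 to 20 ng represents roughly two to four million genomes, so a damaged template or an early polymerase error contributes far too little product to change a directly sequenced peak.

The straightforward reading holds. For clean, agreeing reads, my calculated similarity will normally be exactly the true value over that stretch, with a rare residual miscall shifting it by only about 0.14 points. I can compare isolates across all three years and apply both the 98% threshold and the single-base subspecies calls as planned.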